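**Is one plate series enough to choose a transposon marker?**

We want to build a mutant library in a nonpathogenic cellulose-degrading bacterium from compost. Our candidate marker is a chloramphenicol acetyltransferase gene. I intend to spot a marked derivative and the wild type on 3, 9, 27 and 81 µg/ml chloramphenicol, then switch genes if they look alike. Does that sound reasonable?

Add the related drug thiamphenicol, and tighten your spacing. One antibiotic can give the wrong verdict on a gene: in *Eubacterium limosum*, ampR can fail on ampicillin plates but selects on carbenicillin at around 15–25 µg/ml. Your series would step right over a range like that.

Thiamphenicol won't necessarily help your isolate, but trying costs only a few plates. For each drug, locate the lowest dose that completely stops the wild type, then compare both strains around it in roughly 1.3-fold steps. Switch genes only if neither drug gives growth of the marked strain alone.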